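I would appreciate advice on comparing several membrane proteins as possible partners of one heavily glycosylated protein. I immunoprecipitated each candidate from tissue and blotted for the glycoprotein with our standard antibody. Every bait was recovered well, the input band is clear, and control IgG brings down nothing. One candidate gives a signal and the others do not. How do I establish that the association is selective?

Treat the blank lanes as unresolved. Partners may hold differently modified pools, and an antibody that works on input can miss some of them, exaggerating selectivity. Choose two antibodies with well-separated epitopes away from likely glycosylation sites. For α2δ1 these would target the α2 N terminus and δ1, though termini will not suit every protein. Blot portions of every precipitate with each, beside input and IgG. Accept partners that reproducibly exceed IgG with both, and report no detectable association only when all probes are negative. How often pools are missed is uncertain, so compare the antibodies lane by lane.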